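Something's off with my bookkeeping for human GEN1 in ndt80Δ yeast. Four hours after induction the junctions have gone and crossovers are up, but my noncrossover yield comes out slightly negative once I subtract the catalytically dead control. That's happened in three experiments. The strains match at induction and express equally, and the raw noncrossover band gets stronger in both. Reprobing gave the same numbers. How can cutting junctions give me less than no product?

Your subtraction assumes both strains make the same background of noncrossovers, and they probably don't. Arrested ndt80Δ cells keep making breaks that yield noncrossovers, so a negative value just means the GEN1 strain gained fewer.

1. Most likely, GEN1 cuts young intermediates that would otherwise become noncrossovers. You then subtract too much, so even unbiased cutting can look crossover-specific.
2. Alternatively, dead GEN1 binds junctions and shifts the control's output. An uninduced or empty-vector culture will reveal that, but has the same subtraction problem.

Replot your existing blots as unsubtracted percentages of total lane signal, including joint molecules, and report the difference as a net change.

For GEN1's own yield, stop new breaks once junctions have accumulated. Use REC104-FRB in an anchor-away background, add 1 µg/mL rapamycin at about seven hours and induce an hour later. Check that junctions and products plateau with rapamycin alone, then measure gains from induction. If diversion was responsible, noncrossovers should now rise above the control.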